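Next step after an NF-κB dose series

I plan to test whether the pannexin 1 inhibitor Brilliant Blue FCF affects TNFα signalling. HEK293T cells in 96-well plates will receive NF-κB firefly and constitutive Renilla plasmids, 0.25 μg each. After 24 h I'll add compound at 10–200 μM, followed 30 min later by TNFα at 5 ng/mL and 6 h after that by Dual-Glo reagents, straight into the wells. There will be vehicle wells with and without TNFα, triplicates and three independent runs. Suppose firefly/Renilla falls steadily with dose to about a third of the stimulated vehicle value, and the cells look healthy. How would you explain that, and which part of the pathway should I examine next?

Brilliant Blue FCF remains in the wells during reading. It absorbs strongly around 630 nm, overlapping much of firefly's yellow-to-red emission while largely sparing Renilla's at 480 nm. Even after twofold dilution, your top dose gives a peak absorbance of very roughly 4 to 5, enough to produce a fall this large with signalling unchanged and cells healthy.

The likeliest explanation is therefore that the dye absorbs firefly light, so don't pick a pathway step yet. Add the same doses to stimulated vehicle wells just before reading, and see whether the curve reappears. Pursue NF-κB only if suppression survives washing out the dye before lysis, or shows in IL8 mRNA.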